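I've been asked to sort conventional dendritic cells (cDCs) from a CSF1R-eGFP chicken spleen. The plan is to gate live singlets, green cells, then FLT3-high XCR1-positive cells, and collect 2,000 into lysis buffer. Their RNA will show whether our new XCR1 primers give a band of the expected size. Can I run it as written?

A label comes ahead of the identifying markers, and labels can miss part of a population. That causes trouble when the captured cells are taken to be all there are. In this line, about a fifth of splenic cDCs have little or no eGFP despite normal surface CSF1R, so for a census I'd gate FLT3 against XCR1 on all live singlets.

But this sort only has to supply RNA from cells that express XCR1. The green cDCs do, and leaving their non-green companions behind can't change whether the primers work. I'll keep the gates as written, collect the 2,000 cells and extract the RNA.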